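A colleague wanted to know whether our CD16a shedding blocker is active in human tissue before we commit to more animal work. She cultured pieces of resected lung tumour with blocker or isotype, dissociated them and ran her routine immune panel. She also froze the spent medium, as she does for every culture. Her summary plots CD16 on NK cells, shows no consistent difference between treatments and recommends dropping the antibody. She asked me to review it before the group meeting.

Calling the antibody inactive from this plot could discard a working blocker. The amount of CD16a on a tumour NK cell depends on how much is made and internalised, as well as how much is cut off. Protection from cleavage therefore need not raise the signal.

I recommended thawing the medium and measuring soluble CD16a/b, after checking that the blocker does not disturb the assay. She should also regate her files on non-neutrophil myeloid cells, without using CD16 to define them, and confirm that her staining clone does not compete with the blocker. Within each donor, less soluble receptor together with more myeloid staining would support activity. Evidence for these explant readouts is limited, so she should look for agreement between them.

The animal work needs similar care. In Fcγ receptor-humanised mice, tumour NK cells and macrophages can show less CD16a under an effective combination. There she should measure the CD16a-positive percentage of blood NK cells, establish that cetuximab lowers it relative to isotype, and test whether adding the blocker prevents the fall.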